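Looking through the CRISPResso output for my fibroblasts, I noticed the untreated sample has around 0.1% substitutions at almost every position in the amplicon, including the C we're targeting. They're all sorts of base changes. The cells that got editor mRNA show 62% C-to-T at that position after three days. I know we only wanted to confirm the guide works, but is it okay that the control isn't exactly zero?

Yes, that's completely normal, and your guide works. Around 0.1% mixed substitutions across an amplicon is the usual background from PCR and sequencing errors, so untreated samples essentially never read zero. For scale, a Q30 base call has an expected error rate of one in a thousand, which is just what you're seeing.

The pattern is reassuring too. Contamination from your edited sample would make C-to-T stand out at the target position, whereas your control has all sorts of changes and the target looks like its neighbours. Your 62% is about 600 times that background, and subtracting it would make no practical difference. There's no need to repeat the experiment or resequence.

When you write it up, a few things are worth recording from the output you already have:

- Report both values, as 62% C-to-T at day three against about 0.1% total substitutions in untreated cells, with the aligned read counts.
- Note any editing at neighbouring Cs, and use the allele table to see what fraction of reads carry only your intended change.
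- Include the indel frequency for both samples, since it's useful when comparing guides later.

You can go ahead with this guide under the same conditions. If the edited cells are still growing, freeze a few vials alongside matched untreated cells while they're at low passage.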